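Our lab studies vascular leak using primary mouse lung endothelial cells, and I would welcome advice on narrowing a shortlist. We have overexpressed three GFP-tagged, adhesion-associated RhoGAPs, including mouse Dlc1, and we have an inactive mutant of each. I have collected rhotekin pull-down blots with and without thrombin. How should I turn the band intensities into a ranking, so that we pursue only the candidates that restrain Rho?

Each band comes from dissolving whole cells and capturing RhoA-GTP from all their compartments together. A GAP acting in one place can therefore rank last. Endothelial DLC1 can suppress basal membrane activation while bulk activation persists, so discard no candidate on these blots alone.

Test them by total internal reflection fluorescence imaging of dT-2xrGBD, a sensor that relocates to endogenous active Rho. Pair low sensor levels with each GAP, its mutant or GFP, at equal cell density on fibronectin-coated glass. Lock the focus and illumination angle, then capture frames 10 seconds apart through a 3-minute baseline and 12 minutes of thrombin.

Score each cell as F(2 minutes)/F0, where F is background-corrected mean footprint intensity and F0 is its baseline average. Pursue GAPs that stay near 1 while both controls climb, over at least three independent experiments. Check for shape artifacts with cell outlines, vehicle and an inert membrane marker.

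Support comes from limited DLC1 overexpression data, so pilot each candidate in your mouse cells. Keep the blots, with total RhoA, to help distinguish local from global inhibition.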